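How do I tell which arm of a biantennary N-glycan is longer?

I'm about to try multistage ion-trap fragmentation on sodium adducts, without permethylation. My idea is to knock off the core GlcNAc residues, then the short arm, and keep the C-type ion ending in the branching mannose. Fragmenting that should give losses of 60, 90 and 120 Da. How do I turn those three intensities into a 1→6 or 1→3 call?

A quick call from the biggest peak could put your long arm on the wrong side. A large 90 Da loss is associated with 1→3, but it can also lead in a 1→6 ion when the 3-arm is cleaved last. Against the familiar 1→6 reference, that same spectrum can pass for two isomers together.

This behavior is established for one tagged, monogalactosylated glycan in a linear trap, so find out whether yours shares it by making the ion both ways. Keep your proposed sequence, add one that drops the short arm before the core, and hold the final activation settings constant. Write each result in the order 60:90:120.

As a first approach, call 1→6 if your sequence gives something near 4:6:1 and the reverse gives something near 5:3.5:1. Call 1→3 if both spectra show a 90 Da loss five or more times larger than each remaining loss.

For any other outcome, hold off on naming a linkage or a mixture. Look for fragments sharing your ion's mass, and calibrate both sequences with the monogalactosylated standards 6-G1 and 3-G1.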